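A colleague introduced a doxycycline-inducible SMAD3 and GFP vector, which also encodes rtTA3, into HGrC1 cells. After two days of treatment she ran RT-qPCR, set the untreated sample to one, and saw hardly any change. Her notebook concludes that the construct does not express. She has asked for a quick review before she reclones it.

Calling this a failure could discard a vector that has been expressing all along. HGrC1 was immortalized with Tet-Off, and its resident tTA activates the promoter without doxycycline. Treatment swaps in rtTA3, probably with little gain. She should inspect untreated GFP and unnormalized ΔCt, which is transgene Ct minus reference Ct. Abundant transcript suggests the promoter was already on, whereas scarce transcript suggests failed delivery or activation. Before recloning, she can confirm tTA by giving parental cells a Tet-responsive reporter without rtTA and looking for strong signal that doxycycline suppresses.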